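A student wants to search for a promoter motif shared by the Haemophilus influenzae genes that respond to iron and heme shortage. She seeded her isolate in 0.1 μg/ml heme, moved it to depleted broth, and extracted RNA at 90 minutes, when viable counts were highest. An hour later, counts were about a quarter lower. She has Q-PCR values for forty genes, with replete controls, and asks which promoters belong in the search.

A list drawn straight from these values could admit unresponsive genes and omit induced ones, blurring any motif. To see why, follow how the numbers arise.

Aerobically growing H. influenzae cannot make heme from scratch, so depleted cells depend on what they carried from the seed. A colony shows only that a cell could recover on rich agar. RNA reflects its condition in the flask, where reserves probably run short before recovery fails. Transcript yields can therefore be erratic at peak counts, and even a modest later decline makes that sample suspect.

Now, ΔCt is target Ct minus gyrA Ct, ΔΔCt is depleted minus replete ΔCt, and fold change is 2^(−ΔΔCt). One stray cycle that gyrA does not share doubles or halves the answer.

The correction thus belongs in the seed. She should repeat with about 2 μg/ml heme, checking that viability holds through 150 minutes and that independent cultures give consistent total RNA and transcript yields. This failure is poorly quantified, so those checks are essential before she selects promoters.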